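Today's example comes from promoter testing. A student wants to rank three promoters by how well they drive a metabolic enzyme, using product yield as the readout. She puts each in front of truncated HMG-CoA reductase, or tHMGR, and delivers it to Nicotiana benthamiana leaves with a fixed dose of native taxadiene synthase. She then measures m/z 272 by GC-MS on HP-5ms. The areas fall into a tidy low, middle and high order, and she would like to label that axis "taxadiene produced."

Notice that her two enzymes work in different compartments. Native taxadiene synthase goes to the plastid and draws mainly on the MEP pathway, while tHMGR feeds the cytosolic mevalonate pathway. Some exchange is possible, but before you invoke it, ask what else she might be measuring.

In this plant, HMGR raises a native compound, and the truncated enzyme does so especially strongly. Its structure is unknown. It comes off HP-5ms about a tenth of a minute before taxadiene and shares m/z 272, 257, 122 and 107. A stronger promoter could therefore enlarge the apparent peak with no extra taxadiene at all. Replicates and internal standards would preserve that tidy order, because the treatment itself creates the error.

Here is what she should do. First, and most important, she expresses each tHMGR construct without the synthase, alongside empty vector, synthase alone and the combinations. A peak that grows without the synthase is not taxadiene.

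Second, she collects full scans from m/z 30 to 300.

Third, she lays the 272 and 122 traces over 218, 203, 175 and 147, the ions that give the native compound away. She compares spectra across the peak, especially its early side, with a taxadiene reference and the tHMGR-only extract.

Fourth, if both compounds are there, she mixes synthase-only and tHMGR-only extracts and changes the oven program or column until that mixture resolves. She then reruns the samples and integrates only taxadiene.

Fifth, if they will not separate, she reports the effect as undetermined. You may be tempted to subtract the tHMGR-only area, but that assumes the synthase leaves the native compound unchanged.

Finally, she credits a promoter with more taxadiene only if the resolved peak grows, matches the whole reference spectrum and disappears without the synthase. Should that peak stay level, taxadiene is the wrong readout for ranking these promoters.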